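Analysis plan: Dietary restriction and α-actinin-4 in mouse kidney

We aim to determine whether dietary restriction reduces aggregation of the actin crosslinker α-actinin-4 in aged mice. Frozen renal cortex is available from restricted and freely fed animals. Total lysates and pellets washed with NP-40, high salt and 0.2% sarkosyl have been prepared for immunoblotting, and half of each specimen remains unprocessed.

The primary outcome will come from a stringent pellet shown in pilot tissue to lack detectable actin and retain a known aggregate. Existing pellets probably include functional, actin-bound protein, whose loss could masquerade as a dietary benefit. This concern rests on limited evidence from a different protein.

Pellets will be processed at 0–4 °C in 50 mM HEPES, pH 7.5. A 10% homogenate will undergo two 0.5% Triton X-100 extractions (20,000 × g, 20 minutes). Subsequent treatments, each spun at 130,000 × g for 45 minutes, will be two washes in 1.6 M sucrose with 0.5% Triton; 16 hours in 1 M NaCl with 40 units/mL DNase I, 20 mM MgCl₂ and 30 mM CaCl₂; one DNase-free wash; and two 0.5% sarkosyl washes. Residues will be dissolved in 8 M urea with 1% SDS.

Each animal's lysate and both pellets will be blotted. Faint stringent bands will be scored blind as present or absent, and proportions compared. Weaker mild-pellet signal in positive animals, with unchanged totals, would suggest redistribution without proving it.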